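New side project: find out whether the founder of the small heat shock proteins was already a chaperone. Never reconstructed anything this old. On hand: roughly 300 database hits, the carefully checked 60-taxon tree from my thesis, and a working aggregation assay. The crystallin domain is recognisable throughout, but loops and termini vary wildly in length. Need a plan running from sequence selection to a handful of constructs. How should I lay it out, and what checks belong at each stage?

Reconstruct the crystallin domain and treat the termini as an experimental variable, because they influence chaperone activity but probably can't be recovered at this depth.

1. Start with your 60 taxa and add hits that break long branches, aiming for 100 to 150 sequences. Remove fragments and check paralogues.

2. Align domains with MAFFT L-INS-i and independently with a structure-guided method. Check for homologous loops split into separate columns, which can inflate the ancestor. If you use PAGAN or Clustal Omega, let it build its own guide tree, since even a correct one can worsen the root of a divergent, gappy family.

3. Infer a gene tree in IQ-TREE with model selection and 1,000 ultrafast bootstraps. Compare it with your thesis tree for transfers and duplications, and carry forward two plausible roots.

4. Reconstruct residues and indels in FastML or GRASP from both alignments. Check posteriors, length and predicted fold. A root longer than modern domains, or with interrupted strands, means revisiting the alignment.

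5. Order about six constructs: the best domain alone, that domain with two different plausible sets of termini, and versions with alternative residues (probability above 0.2), rooting and alignment, all three sharing one set of termini.

6. Check folding and oligomerisation, then assay two clients across several ratios, with a modern sHSP, a nonchaperone protein and each construct without client.

Protection across the alternatives supports an ancestral chaperone. An inactive bare domain says little, so include an equally truncated modern control.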